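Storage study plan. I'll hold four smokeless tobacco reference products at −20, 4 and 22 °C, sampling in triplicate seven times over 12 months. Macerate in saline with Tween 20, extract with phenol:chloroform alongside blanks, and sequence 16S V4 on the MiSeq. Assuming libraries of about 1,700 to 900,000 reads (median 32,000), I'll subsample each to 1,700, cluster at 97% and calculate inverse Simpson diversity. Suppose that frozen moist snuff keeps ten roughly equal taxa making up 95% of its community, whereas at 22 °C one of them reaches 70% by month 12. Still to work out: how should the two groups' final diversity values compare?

Inverse Simpson is one divided by the sum of squared proportions, so I can calculate the expectation directly. Ten taxa at 9.5% each give a sum of about 0.090, and the remaining 5% adds almost nothing, making the index about 11. A taxon at 70% contributes 0.49 alone, and the others add roughly 0.01, giving about 2.

Does cutting a median of 32,000 reads to 1,700 threaten that contrast? I would lose many rare taxa, but squaring makes their contribution negligible. Each major frozen taxon still gets about 160 reads, and the 70% share is estimated with a standard error of about one percentage point. That moves the warm sample's index by less than 0.1, against a gap of nine units. The shallow depth would matter for richness, but hardly at all here.

I also wonder about reagent contamination in the weakest libraries. It would have to supply a large share of the reads to close this gap, which is unlikely in bacteria-rich moist snuff, and the extraction blanks should expose it.

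So I expect final values of about 11 for frozen snuff and about 2 at 22 °C, a five- to sixfold difference that 1,700 reads will resolve easily. The lower value reflects lost evenness and does not require any of the other nine taxa to have disappeared.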